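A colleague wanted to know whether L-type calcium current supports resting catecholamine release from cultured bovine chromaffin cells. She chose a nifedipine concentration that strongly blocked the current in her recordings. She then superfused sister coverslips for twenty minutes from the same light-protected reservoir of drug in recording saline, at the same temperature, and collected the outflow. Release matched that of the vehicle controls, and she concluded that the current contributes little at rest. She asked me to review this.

The recordings and the release assay were fed from one reservoir of saline. That matters because a dose chosen in saline can lose much of its effect within minutes in culture medium, even without serum. After such a switch, a null means little until drug incubated in that medium has been tested on clamped cells. Her cells, however, received a continuous supply of the very solution in which she had measured strong block. She needs no further calibration or higher dose. Her conclusion stands for these conditions, and she can write it up.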